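A cell biologist naturally assumes that a constitutive promoter keeps making message whatever drug is added. Yet a long, strong dose of the proteasome blocker MG132 can reduce that message, by an unknown route, so a protein that should have accumulated dwindles.

Microbiologists place similar trust in β-galactosidase, whose activity stands in for a promoter's output. Under oxidants it can understate induction, probably because they injure the enzyme or hamper its synthesis. In each case the drug alters a link between the event and its measurement. I mention them because of your project.

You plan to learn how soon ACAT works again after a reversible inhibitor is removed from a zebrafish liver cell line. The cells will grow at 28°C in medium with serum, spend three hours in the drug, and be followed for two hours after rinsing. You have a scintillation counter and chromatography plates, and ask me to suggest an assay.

Feeding labeled oleate to the cells would leave one link under the drug's influence, and any change there would pass for a change in enzyme. That link, your counterpart of the message or the reporter, is the local cholesterol supply. In mammalian cells it swells during inhibition, driving esterification above vehicle after washout. I suspect that fish cells would likewise flatter your recovery rate.

Please measure recovery with the cholesterol fixed. Lyse in 2.5% CHAPS with 1 M KCl, dilute 10 µL into 100 µL of mixed micelles containing 1.8 mM cholesterol, and add labeled oleoyl-CoA. Establish linearity at a temperature that suits the fish enzyme. Inhibition by K-604 outlasts this preparation, but check your compound with an unwashed dose series. Run the oleate pulse alongside once. If my suspicion is right, it should overshoot while the lysates simply climb toward vehicle.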